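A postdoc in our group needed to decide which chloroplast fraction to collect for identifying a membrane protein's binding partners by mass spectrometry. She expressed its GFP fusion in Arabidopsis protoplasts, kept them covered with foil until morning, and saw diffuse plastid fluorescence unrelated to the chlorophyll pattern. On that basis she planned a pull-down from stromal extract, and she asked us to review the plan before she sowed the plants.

Choose the fraction only after imaging cells incubated in light. Under foil, import can succeed while thylakoid delivery stalls, so her plan risks throwing away the membranes holding the real partners. She should divide one transfection between growth lighting and darkness at 22 °C, for 12 hours matching the source plants' day. If illumination brings the fusion, but not a stromal control, onto chlorophyll, she should collect thylakoids. Matching plates would mean that either can guide her. Keeping both matters because this response has been demonstrated for only one protein.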